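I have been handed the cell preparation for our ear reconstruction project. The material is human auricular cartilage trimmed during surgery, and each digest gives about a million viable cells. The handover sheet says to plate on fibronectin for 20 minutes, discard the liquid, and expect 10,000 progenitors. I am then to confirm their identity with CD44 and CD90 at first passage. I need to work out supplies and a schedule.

That 10,000 assumes that only a rare 1% will stick. But fibronectin holds other cells too, and in nasal septum it can retain about half the digest. I cannot assume the same for ear, especially as the septal evidence is slim and other groups get mixed results. My first digests will have to settle it.

For supplies, I will borrow the septal range of 35–70%. At 5,000 cells/cm², 700,000 cells would need 140 cm², so I want two T75s per donor, with extras for controls. My yield will be input minus everything recovered in the liquid and washes, checked by microscopy because lost cells masquerade as attached ones.

The identity check also worries me. Culture alone can turn most septal cells positive for CD44 and CD90. I will stain before culture as well, and grow the unattached cells and an unsorted sample alongside.

Matrix in three-dimensional culture will decide whether selection stays. I will compare all three at one passage across several donors, adding collagens I and II and three-lineage differentiation, since those findings conflict. If we really need progenitors, I must schedule low-density cloning and test sustained proliferation.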